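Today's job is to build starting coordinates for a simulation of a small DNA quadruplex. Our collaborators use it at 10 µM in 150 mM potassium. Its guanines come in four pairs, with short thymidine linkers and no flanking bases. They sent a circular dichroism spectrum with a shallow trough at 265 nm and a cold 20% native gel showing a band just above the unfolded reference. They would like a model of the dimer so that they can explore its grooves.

The number of chains is the choice that matters most, because the simulation will never correct it. Their only reason for two is slow migration, yet one chain with two tetrads can migrate there simply through the way its loops run. With that shallow trough, an anticlockwise chair is plausible, though the precedent is thin.

Before building, I will request these measurements on cold-equilibrated material:

1. They should check imino shifts. A monomer puts several of its eight peaks above 12.0 ppm, whereas multimers sit largely under 11.7 ppm.
2. They should exchange into D2O. Signals surviving overnight imply buried tetrads, while instant loss fits a two-tetrad monomer.
3. They should cut DNA tenfold and, separately, potassium tenfold. Peaks whose share rises belong to monomers.
4. They should melt and cool at 10 µM and 0.2°C per minute, watching 295 nm for the hysteresis typical of multimers.

I must model what exists at 10 µM, even if a concentrated NMR tube contains some dimer. If that is one chain, I will ask for two-dimensional NMR to establish its topology.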